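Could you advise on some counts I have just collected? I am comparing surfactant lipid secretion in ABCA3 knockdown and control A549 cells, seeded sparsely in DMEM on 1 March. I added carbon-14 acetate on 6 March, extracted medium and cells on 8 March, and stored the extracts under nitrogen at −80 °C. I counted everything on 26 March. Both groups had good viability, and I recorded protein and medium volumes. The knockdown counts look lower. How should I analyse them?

The natural first move is to normalise to protein and compare the two groups, and that is what I would do here.

A readout 25 days after plating would concern me if the cells had spent all that time in the same dishes. By then A549 monolayers secrete poorly, make hardly any phosphatidylglycerol and contain many dying cells, however mature they appear. Yours were extracted on day 7, close to the usual secretion peak. The remaining eighteen days passed in the freezer, and carbon-14 decay over that interval is negligible.

Subtract the blank and convert each reading to lipid counts per millilitre of original medium. Multiply by the volume collected, then divide by the cell protein from that dish. Average replicate dishes within each independent plating and report the knockdown-to-control ratio with its uncertainty. Present the cellular lipid counts alongside it, so readers can see whether overall labelling also changed. If the normalised medium values remain lower, report reduced secretion in the knockdown. Your schedule gives you no reason to repeat the experiment.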